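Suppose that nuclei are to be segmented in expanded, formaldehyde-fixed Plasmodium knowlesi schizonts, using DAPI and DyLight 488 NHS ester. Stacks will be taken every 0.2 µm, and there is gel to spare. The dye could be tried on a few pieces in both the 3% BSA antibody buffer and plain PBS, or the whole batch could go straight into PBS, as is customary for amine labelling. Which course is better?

Coarse axial sampling is the usual concern with crowded nuclei, but 0.2 µm steps are fine enough for expanded material.

The weaker point is that a solution chosen for efficient labelling is assumed to give useful contrast. These are separate properties. A stain that marks many structures can favour different ones in different diluents, and its reaction chemistry may give no warning.

Expanded P. falciparum behaves this way, for reasons unknown. In plain PBS the dye emphasises protein-dense organelles, whereas in 3% BSA it traces the red cell, parasite and nuclear membranes. If P. knowlesi is similar, the customary course would forfeit the nuclear rims, and merged neighbours would be reported as fewer, larger nuclei. That remains a suspicion until tested.

Take the first course. Stain pieces of one gel with 10 µg/mL dye in each diluent for 2.5 hours at room temperature, wash and re-expand. Compare single slices for boundary contrast, disregarding overall brightness. If BSA gives nuclear rims, subtract that channel from DAPI and build surfaces with an automatic threshold. Commit the batch to BSA once inspection shows separate nuclei with intact interiors.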